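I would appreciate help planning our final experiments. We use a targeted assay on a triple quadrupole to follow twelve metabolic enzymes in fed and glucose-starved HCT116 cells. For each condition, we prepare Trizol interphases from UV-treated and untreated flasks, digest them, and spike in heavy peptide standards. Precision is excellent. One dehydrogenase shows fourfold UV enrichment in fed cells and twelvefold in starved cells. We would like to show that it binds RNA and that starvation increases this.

The amount of free protein recovered at an interphase rises when crosslinked complexes are present. Your untreated flasks therefore understate background, possibly by different amounts in each condition, and peptide standards added afterward cannot correct that. For now, you have a UV-enriched candidate.

1. Pool before extracting, which matters most. For each condition, grow SILAC-labeled populations, irradiate one, and mix equal amounts so their free protein travels together. Monitor both labels, and omit standards that overlap the heavy channel.

2. Purify the complexes. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times, then vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat, adjusting conditions to keep RNA while losing RNase-insensitive protein. Save some intact material.

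3. Use the irradiated (CL) and unirradiated (nCL) peak areas to calculate bound over free, S/N = (CL − nCL)/(2 × nCL). The bound fraction, (CL − nCL)/(CL + nCL), describes recovered protein and is not cellular occupancy. Neither formula applies to your existing data.

4. Check purity with an untargeted run, since twelve enzymes cannot represent the preparation. Divide summed CL − nCL by total intensity, aiming for roughly 90%.

5. Rank your enzymes beside established binders by abundance and S/N. Be wary of trace proteins or S/N below 1, and require S/N above 3 before comparing fed with starved cells.

6. Immunoblot equal portions of the saved material with and without RNase. Include unirradiated material, probe nucleolin as a positive control and β-tubulin as a negative one, and confirm digestion with an RNA stain. Claim binding only if the dehydrogenase's normal-mass band grows. Here S/N = (treated − untreated)/untreated.

If the band stays unchanged, use an independent in-cell assay, because poor crosslinking or excess free protein can hide real binding.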